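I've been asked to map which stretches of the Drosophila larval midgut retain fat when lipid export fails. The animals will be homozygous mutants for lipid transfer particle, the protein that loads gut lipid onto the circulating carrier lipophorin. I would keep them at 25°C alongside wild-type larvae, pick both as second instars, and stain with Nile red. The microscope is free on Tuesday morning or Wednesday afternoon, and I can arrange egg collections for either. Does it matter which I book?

The hour would matter if I were switching on dominant-negative dynamin in the absorptive gut cells of second instars. That packs most of the posterior midgut with droplets at 6 hours and leaves hardly any at 24, so I would have to dissect near 6.

My larvae, though, lack lipid transfer particle because of an inherited mutation. These mutants have fat-loaded guts, and there is no induction from which to count hours. Either slot will serve. I'll book Tuesday, collect mutants and wild types at the same stage, and stain them together as usual.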